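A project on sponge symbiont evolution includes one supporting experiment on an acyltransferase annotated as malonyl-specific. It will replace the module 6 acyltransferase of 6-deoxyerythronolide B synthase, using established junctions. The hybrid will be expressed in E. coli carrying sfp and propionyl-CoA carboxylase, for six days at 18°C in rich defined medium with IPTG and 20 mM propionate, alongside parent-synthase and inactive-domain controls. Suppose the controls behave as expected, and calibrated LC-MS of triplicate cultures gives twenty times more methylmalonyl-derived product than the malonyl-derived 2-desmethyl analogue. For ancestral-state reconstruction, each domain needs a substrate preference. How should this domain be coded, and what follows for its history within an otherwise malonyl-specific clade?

I have a twentyfold product ratio, and I need to know how much of it belongs to the acyltransferase. Calibration and triplicates make measurement error an implausible explanation. The controls show that the host supports synthesis and that production needs an active domain, while established junctions reduce the chance of gross misfolding. None of that tells me what substrate mixture the domain encountered.

To a first approximation, the product ratio is the enzyme's specificity ratio multiplied by the ratio of available substrates. E. coli keeps malonyl-CoA low, around tens of micromolar as I recall, with fatty acid synthesis continually consuming it. Here, 20 mM propionate and propionyl-CoA carboxylase drive production of methylmalonyl-CoA, which has little native outlet. It could plausibly reach hundreds of micromolar or more. I am estimating those pools, but a ten- to hundredfold excess is credible, and that is as large as the whole observed effect. A twentyfold excess would give this result with no preference at all, and a hundredfold excess would give it with a fivefold preference for malonyl-CoA.

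The rest of module 6 and the thioesterase also normally process the methylated intermediate, so any discrimination there would probably push the same way. The parent synthase cannot calibrate these effects, because its strict acyltransferase selects methylmalonyl-CoA across a wide range of pool ratios. I can conclude that the new domain accepts methylmalonyl-CoA in this hybrid, but I cannot rank its substrates.

Coding it as methylmalonyl-preferring would place a specificity switch in an otherwise malonyl-specific clade, with a serious risk that the switch reflects only my feeding conditions. I will code its preference as unknown, leaving the malonyl ancestor supported by its relatives, and infer no switch from this experiment. If that branch matters to the evolutionary argument, I would settle it with an equimolar competition assay on the purified domain.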